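See one mass, and you might think you have one compound. Chemists joining two amino esters through a sulfamide can be fooled that way. Long heating with base gives a mixture of stereoisomers, all the same weight, probably because the base also removes and replaces protons at the stereocentres. Their remedy avoids heating with base and couples cold and briefly.

The broad point is that conditions chosen for one job act on everything susceptible in the flask, leaving less of what you wanted and more near relatives.

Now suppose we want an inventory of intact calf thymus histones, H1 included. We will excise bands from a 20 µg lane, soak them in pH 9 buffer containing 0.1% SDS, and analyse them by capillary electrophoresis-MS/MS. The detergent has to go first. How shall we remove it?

Many of you will say acetone. But again we have base alongside something it can attack, so expect uninvited products. This time the susceptible molecule is the solvent, which probably condenses and then reacts with protein. The chemist's extra isomers become our extra peaks, and we would credit the thymus with proteoforms it never made.

The analogy has limits. These products do change mass, in steps of +98 Da, and acetone can also leave H1 undetectable. Above all, neither chilling nor shortening the incubation is reliable protection here.

So precipitate with trichloroacetic acid. Add one-third of a volume of 100% (w/v) stock, for about 25%, leave it on ice for half an hour, and spin. H1 comes down with the core histones. Cold acetone serves only for two washes of this acidified pellet. Dry it thoroughly, and then redissolve.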